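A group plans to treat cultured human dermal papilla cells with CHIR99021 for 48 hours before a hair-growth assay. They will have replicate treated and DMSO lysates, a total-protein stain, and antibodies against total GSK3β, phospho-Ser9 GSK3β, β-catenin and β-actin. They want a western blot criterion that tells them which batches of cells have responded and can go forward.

These are mammalian cells on a short exposure, and total GSK3β cannot be assumed either to hold or to fall in them.

**1. Should a passing batch have unchanged total GSK3β?**

No. In embryonic goose skin, CHIR99021 lowers that signal for days, for unknown reasons, before it recovers or overshoots. A fall is not established in mammalian cultures or before four days, so the group should require neither outcome and measure its own replicates.

**2. Would a higher phospho-Ser9/total ratio show a response?**

It would not be enough. Halving the total doubles the ratio even with an unchanged phospho band, so both bands must be reported. This ATP-competitive drug also acts without needing Ser9 phosphorylation.

**3. Which criterion should they try?**

They should try raised β-catenin, because GSK3 marks that protein for destruction. They should normalize β-catenin and GSK3β separately to β-actin, checking actin against the stain. If the β-catenin rise stands clear of the variation among DMSO replicates, they should adopt it and pass batches whatever total GSK3β does.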